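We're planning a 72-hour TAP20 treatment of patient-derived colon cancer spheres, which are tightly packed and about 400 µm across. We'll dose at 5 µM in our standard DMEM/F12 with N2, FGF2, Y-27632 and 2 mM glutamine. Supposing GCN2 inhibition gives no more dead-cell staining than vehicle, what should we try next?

Best answer: Most people would blame the rich medium, but tightly packed spheres develop their own nutrient gradients, so their centres can already rely on GCN2.

Look instead for anything you add specifically to keep cells alive. Whatever makes dying harder can make an effective drug seem useless. Your Y-27632 qualifies: it can wipe out the core death caused by three days of GCN2 inhibition, and lowering amino acids would leave it in place. You might abandon a sensitive tumour. Results aren't uniform across labs, so find out whether it happens in yours.

Repeat with three-day-old spheres, washed and given vehicle or drug, each with and without Y-27632. Check that they tolerate withdrawal and stay compact, then compare core death with the matching vehicle at 72 hours. Killing confined to the washout arm points to masking.

If that is negative too, establish TP53 status, as mutants may escape, and confirm that the drug suppresses starvation-induced ATF4. Keep glutamine restriction exploratory, since GCN2 inhibition may either kill or protect there.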